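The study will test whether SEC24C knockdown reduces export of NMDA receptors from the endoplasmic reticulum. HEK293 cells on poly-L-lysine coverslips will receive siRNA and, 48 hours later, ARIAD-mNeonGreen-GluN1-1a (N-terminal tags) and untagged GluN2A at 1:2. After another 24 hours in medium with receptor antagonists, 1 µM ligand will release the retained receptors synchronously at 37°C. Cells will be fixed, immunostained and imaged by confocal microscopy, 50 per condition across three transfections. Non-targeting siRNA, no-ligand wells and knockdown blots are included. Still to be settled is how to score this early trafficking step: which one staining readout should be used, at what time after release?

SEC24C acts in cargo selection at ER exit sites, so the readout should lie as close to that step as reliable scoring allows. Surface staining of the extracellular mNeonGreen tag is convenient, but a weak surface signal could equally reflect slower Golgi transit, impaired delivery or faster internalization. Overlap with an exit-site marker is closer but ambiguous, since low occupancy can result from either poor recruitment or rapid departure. The Golgi lies between these options, but it reports export only if enough receptor is there at once to stand out from the surrounding ER. Does anything in the design establish that for GluN1/GluN2A? The no-ligand wells supply a baseline, with no guarantee of a rise above it. If control cells show no rise, even a complete export block would be invisible.

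Whether this cargo accumulates cannot be worked out in advance, and what is known comes from a small amount of experimental evidence. In HEK293 cells, released GluN1/GluN2A can reach the surface by 60 minutes with no detectable increase in GM130 overlap along the way, whereas GluN1/GluN3A does collect in the Golgi. The reason is unresolved and laboratories' results differ, so this is a risk to check in a brief pilot, staining control cells for both compartments at 0, 30, 60 and 120 minutes.

The study will score surface anti-mNeonGreen staining, without permeabilization, relative to total mNeonGreen at about 60 minutes. If knockdown lowers that ratio, an antibody-uptake assay should exclude faster internalization before the loss is attributed to forward trafficking.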